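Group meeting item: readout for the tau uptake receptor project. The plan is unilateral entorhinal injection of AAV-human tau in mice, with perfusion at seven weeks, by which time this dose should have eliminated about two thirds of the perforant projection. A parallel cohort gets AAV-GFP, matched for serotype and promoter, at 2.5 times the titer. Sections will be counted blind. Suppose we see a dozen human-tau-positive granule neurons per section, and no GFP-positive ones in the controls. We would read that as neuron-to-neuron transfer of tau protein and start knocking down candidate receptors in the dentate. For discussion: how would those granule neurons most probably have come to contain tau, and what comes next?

How could a granule neuron acquire human tau? It could import the protein. It could also receive the vector or its transcript and make tau itself. Staining looks the same either way.

Could virus have leaked into the dentate at injection? The GFP cohort argues against that, since it has the same capsid and promoter at a higher titer. It also argues against ordinary passage of AAV across healthy synapses. Could counting bias explain the result? Blinding makes that unlikely.

So what does the control leave unmatched? It leaves out the destruction. The tau vector kills about two thirds of the projection, and I would not expect GFP to do the same. Those dying neurons contain vector genomes, abundant transcripts and possibly intact capsids. Their terminals break down right beside granule cell dendrites. That could deliver genetic material by a route that never opens in the controls. Raising the GFP titer does not test that route.

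Would a little material be enough? It might. AAV genomes are stable in neurons, and very few can sustain expression for weeks. Imported protein has no such amplification. A dozen clearly stained cells per section fits rare transduction. It also fits uptake of tau from debris, so the count cannot decide. Either route could depend on injury.

What happens if the knockdowns start now? A hit might affect vector entry or debris handling and be mistaken for a tau receptor.

I lean toward those neurons making tau from vector material released during degeneration. My confidence in that mechanism is modest, but I am confident the GFP control cannot exclude it. I would hold the knockdowns and combine human tau staining with in situ hybridization for vector RNA in the same cells. The injected cortex supplies the positive control. Transcript in those granule neurons would point to local expression. Its consistent absence would support protein transfer and justify the receptor work.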